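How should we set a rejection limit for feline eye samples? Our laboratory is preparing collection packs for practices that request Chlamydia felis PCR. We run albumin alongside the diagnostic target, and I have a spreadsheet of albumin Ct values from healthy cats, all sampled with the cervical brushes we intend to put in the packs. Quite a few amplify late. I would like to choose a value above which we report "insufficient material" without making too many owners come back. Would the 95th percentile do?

Settle what goes in the packs first. A percentile only describes what your current device delivers, so it can make poor collection look normal. On healthy feline conjunctiva, expect a small flocked swab to recover roughly five times more host DNA than a cervical brush. Stiff bristles help detach cells, but yield also depends on contact, retention and release during extraction.

Make the swab your first candidate and confirm the choice as follows.

1. Plan on about 8 × (SD/difference)² + 2 cats for 80% power, where SD describes the paired Ct differences. Assuming an SD of two cycles, detecting one cycle takes 34 cats.
2. Recruit extras, because you will exclude cats that test positive and cats with inflamed eyes, whose inflammatory cells add host DNA.
3. Swab one eye and brush the other, randomising the sides.
4. Put both devices through the transport, storage and extraction that submissions will receive, with equal elution volumes.
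5. Run albumin in duplicate with a standard curve. Check for inhibition by confirming that tenfold dilution adds about 3.3 cycles for each device.
6. Calculate each cat's ΔCt as mean brush Ct minus mean swab Ct. Check these differences for normality and apply a paired t-test. Overlapping raw values can conceal a consistent advantage.
7. Calculate the swab-to-brush yield ratio as (1 + E)^(mean ΔCt), where E is 1 for perfect doubling.

Then build your reference distribution with the device you will actually supply. Switching could move it two or three cycles earlier, making your present percentile obsolete.

Treat the resulting limit as provisional. Evidence for the swab is narrow and may not carry over to other models, extraction kits or inflamed eyes. Albumin also only stands in for cell yield, so you need samples from infected cats to establish whether your device and limit make a negative result trustworthy.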